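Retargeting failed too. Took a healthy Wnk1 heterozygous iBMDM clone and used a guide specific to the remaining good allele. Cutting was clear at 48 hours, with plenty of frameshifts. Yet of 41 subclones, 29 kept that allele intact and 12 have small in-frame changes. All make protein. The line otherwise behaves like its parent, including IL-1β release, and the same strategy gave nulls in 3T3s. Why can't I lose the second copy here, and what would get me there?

Your nulls are probably being killed by their own NLRP3 inflammasome. Frameshifts were there at 48 hours, yet all 12 edited survivors are in-frame, where you'd expect roughly a third. That is strong selection for working protein. WNK1 limits the chloride and potassium loss that activates NLRP3, and one copy is enough. Your line's IL-1β release points to an intact inflammasome, which 3T3s lack. More of the same cloning is unlikely to help.

Pyroptosis isn't proven, so repeat the edit, ideally alongside inflammasome-deficient iBMDMs, and sequence at days 2, 4, 7 and 14, tracking cell counts and viability against a control guide. Frameshifts fading only in your line would implicate the inflammasome. If they persist, cloning is the bottleneck, and 30 to 50% conditioned medium may help.

These are the routes I'd take:

1. If you don't need the inflammasome, use iBMDMs lacking NLRP3, ASC or caspase-1. Or knock one out in your het, confirm that LPS plus nigericin no longer releases IL-1β, then retarget. Screen 30 to 40 clones for several nulls, with controls from the same deficient parent.
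2. If you need it, expand Wnk1-floxed CreERT2 iBMDMs, give 4-hydroxytamoxifen for 48 hours and assay promptly alongside treated controls. Floxed LysM-Cre BMDMs or Cas9 RNPs in differentiated primary BMDMs also avoid cloning.
3. For a stable line without mice, introduce doxycycline-inducible, guide-resistant WNK1 into your het, retarget and clone on doxycycline, then withdraw it. Recovering endogenous nulls only with rescue also confirms the dependency. The cDNA is large, so piggyBac is easier than lentivirus. Use intronic genotyping primers to avoid amplifying it.
4. For a quick answer, assay the edited pool around days 3 to 5, choosing the window by western blot. Intact and in-frame cells will dilute the phenotype.
5. For clean timing, knock a dTAG degron into the remaining allele. Depletion over hours helps separate direct effects from declining health, provided the tagged protein works normally.

Meanwhile, WNK463 at about 1 to 10 µM is a useful cross-check, though it inhibits all four WNKs and won't mimic loss of scaffolding. Confirm pathway loss with phospho-SPAK/OSR1.

If IL-1β is your readout, expect more after NLRP3 stimulation. Measure baseline LDH and pro-IL-1β and include primed-only wells, because sick cells can shift release in either direction.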